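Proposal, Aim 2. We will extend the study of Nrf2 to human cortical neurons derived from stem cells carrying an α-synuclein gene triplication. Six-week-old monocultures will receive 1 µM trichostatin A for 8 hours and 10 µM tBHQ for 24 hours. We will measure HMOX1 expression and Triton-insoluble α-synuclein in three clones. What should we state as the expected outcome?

Review. This aim treats adding a drug as equivalent to turning on a pathway. The two come apart when the drug also aggravates the condition that the pathway should improve, since the measured benefit is then whatever survives the side effect.

Your tBHQ dose is where mouse cortical neurons begin to show stress and die. In those cells, even after de-repression, it can raise Nrf2 targets with essentially no drop in α-synuclein. One unproven explanation is that its oxidative stress drives enough aggregation to erase the gain. Human neurons may differ, but I suspect you would see more HMOX1 and similar insoluble protein, and mistake that for a species difference in what Nrf2 can do.

Predict a decrease only for an activator that passes a stress comparison. Include CDDO-TFEA, which does reduce α-synuclein in de-repressed mouse neurons. Titrate it over 5–250 nM against 1–50 µM tBHQ for 8 hours, match doses by SRXN1 induction in human astrocytes, and compare JUN in your neurons. Commit to an effective dose that causes no JUN response and no cell loss at 24–48 hours.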